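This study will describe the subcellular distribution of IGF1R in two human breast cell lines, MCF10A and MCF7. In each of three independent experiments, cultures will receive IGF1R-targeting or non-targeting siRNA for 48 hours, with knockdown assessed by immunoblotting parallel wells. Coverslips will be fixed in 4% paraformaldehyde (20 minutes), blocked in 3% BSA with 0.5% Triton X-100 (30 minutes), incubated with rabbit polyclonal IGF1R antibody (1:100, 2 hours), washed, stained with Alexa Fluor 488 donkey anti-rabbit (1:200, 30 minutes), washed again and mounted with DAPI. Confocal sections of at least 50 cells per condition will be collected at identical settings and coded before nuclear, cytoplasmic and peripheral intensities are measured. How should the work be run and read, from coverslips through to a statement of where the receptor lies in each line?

The knockdown coverslips are what make this staining interpretable. Secondary antibody sticking to fixed cells could resemble nuclear or cytoplasmic receptor, but it would stick equally after either siRNA, so it cannot create a signal that falls with IGF1R depletion. The same comparison covers off-target binding by the polyclonal primary, and the design can run as written.

Stain each experiment's coverslips together, confirm knockdown in each line by immunoblot, and image below saturation. On coded images, define nuclei by DAPI in mid-nuclear sections, the periphery as a fixed-width band at the cell edge, and the cytoplasm as the remainder. Average each compartment's intensity within each experiment, then subtract the knockdown mean from the non-targeting mean, treating the three experiments as the replicates.

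Assign IGF1R to compartments whose signal falls consistently. Residual staining may be background or remaining receptor, so leave it unassigned. For each line, report where the knockdown-sensitive signal lies and its relative nuclear, cytoplasmic and peripheral intensities, alongside knockdown efficiency.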